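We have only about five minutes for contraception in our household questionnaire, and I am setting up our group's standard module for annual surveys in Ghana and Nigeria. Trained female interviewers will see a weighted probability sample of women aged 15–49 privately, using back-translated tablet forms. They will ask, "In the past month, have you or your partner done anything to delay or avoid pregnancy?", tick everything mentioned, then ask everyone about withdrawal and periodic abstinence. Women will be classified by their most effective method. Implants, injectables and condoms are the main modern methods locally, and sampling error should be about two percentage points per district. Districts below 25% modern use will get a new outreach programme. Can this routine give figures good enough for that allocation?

I need a district below 25% to be one where modern use really is low. Private interviews with trained women limit concealment, weighting addresses unequal selection, and back-translation guards against changed meaning. Sampling error of two points will misplace some districts within about four points of the line, but any cutoff has borderline cases.

If use really is low, few women will mention implants, injectables or condoms. Could I get the same answers where use is adequate? I am asking whether they have "done anything" in the past month. A woman whose implant was fitted last year, or whose injection was ten weeks ago, is protected but can truthfully say she has done nothing. Those are two of the three main modern methods. Condoms may also go unmentioned if she thinks of them as infection protection. Faithful translation would simply preserve the problem.

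Do my follow-ups recover these women? They name only withdrawal and periodic abstinence, so they cannot be relied on to reveal a missed modern method. Classifying by the most effective method only works on what was reported. An implant user who also uses withdrawal could even be counted as a traditional user.

I don't know how often this would happen, but it needn't be common. If true use is 30%, with two-thirds relying on implants or injectables, missing three in ten of those women gives 24%. That shift is three times my sampling error. It would also vary with each district's method mix, so I couldn't correct it by moving the threshold.

Naming the methods should take only a minute or two, which fits my allowance. I won't allocate outreach on the routine as drafted. I will ask, "Are you or your partner currently using any method to delay or avoid pregnancy?", then ask every woman about each modern and traditional method by name, explicitly including an implant still in place and an injection within the past three months.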